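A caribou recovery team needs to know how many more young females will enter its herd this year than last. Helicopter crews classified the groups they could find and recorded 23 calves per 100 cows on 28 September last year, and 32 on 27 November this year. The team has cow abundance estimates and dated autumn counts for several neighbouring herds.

Start with how a count arises. With C calves and F cows, found with probabilities p and q, the observed ratio is approximately

R = 100 × (C/F) × (p/q).

Calf deaths lower C/F. However, p/q can climb, possibly because mothers join conspicuous groups later than other cows. If it climbs proportionally faster, R rises while calves die. November is therefore not necessarily conservative.

That mechanism is untested, so estimate the net change from the archive. Approximating it as linear gives

R = a + b × day + c × year,

with a random herd intercept. Fit growing and declining periods separately, checking that day and year are separable. Moving a count to a reference day within the sampled range then gives

adjusted R = R − b × (survey day − reference day).

Here the difference becomes 9 − 60b, which vanishes at b = 0.15 per day, a plausible slope for growing herds. With equal sex ratios and steady cow numbers, the extra female calves number F × (9 − 60b)/200, before winter losses.

Evaluate this at both confidence limits of b, even if nonsignificant, and add sampling error. If the range includes zero, extra recruitment is not established.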